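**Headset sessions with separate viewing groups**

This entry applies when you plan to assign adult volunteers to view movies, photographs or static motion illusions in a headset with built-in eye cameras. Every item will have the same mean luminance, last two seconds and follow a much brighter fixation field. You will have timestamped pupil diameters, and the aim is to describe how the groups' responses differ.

1. **Export and plot every trace from stimulus onset.** Categories separate after about a third to half a second, when pupils constrict to illusions but go on dilating to movies and photographs. Trimming the first second removes most of the dip and leaves a recovery that can resemble plain dilation.
2. **Subtract the mean of fixation's last 500 ms.** This removes offsets in starting diameter.
3. **Fix the windows from a pilot.** Timing depends on the display conditions. Start with a straight-line fit from 400 to 650 ms, where a downward slope exposes constriction.
4. **Also calculate late and full-presentation means for each volunteer.** These capture lasting group differences, although neither shows the dip.
5. **Add controls for any perceptual claim.** The dip's cause is unsettled, and equal luminance leaves contrast and detail free to differ. Give the illusion group interleaved non-illusory versions matched for luminance, contrast and spatial frequency, then collect motion ratings. The claim needs a dip that controls don't reproduce and that follows each viewer's ratings.
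6. **Report all three scores.** If the early effect fades or reverses, describe both phases.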